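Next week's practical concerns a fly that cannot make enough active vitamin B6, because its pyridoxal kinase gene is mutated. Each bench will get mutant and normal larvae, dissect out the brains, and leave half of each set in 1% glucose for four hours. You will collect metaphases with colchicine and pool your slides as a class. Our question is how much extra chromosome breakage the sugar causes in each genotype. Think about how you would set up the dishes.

Most people would give every dish 10 µM colchicine for 90 minutes and assume equal arrest. Yet in mutant brains with glucose, some 40% of dividing cells still have spindles afterward, and a few reach anaphase. The other dishes arrest properly.

You might then reach for more colchicine, but that is untested. You might replace the missing pyridoxal phosphate, which does help arrest, but you would suppress the breakage as well.

What we use is tyrosine, at 1.7 mM, in all four conditions from the first minute. Dissolve it in warm saline, let it cool, and add the serum. Incubate at 25°C, add colchicine at two and a half hours, and swell and fix at four. Expect resistance to fall by about half. Loss of tubulin's terminal tyrosine may underlie the stubborn spindles, though that is unproven.

We will stain extra brains for tubulin to see how many spindles persist. Breakage appears unaffected by tyrosine, but the evidence is slight, so one bench will also score glucose-treated mutants without it.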